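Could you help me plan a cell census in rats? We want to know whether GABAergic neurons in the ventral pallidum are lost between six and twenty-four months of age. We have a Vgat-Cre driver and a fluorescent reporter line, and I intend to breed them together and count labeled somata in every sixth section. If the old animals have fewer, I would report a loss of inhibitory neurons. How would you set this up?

A quick count could report the loss of cholinergic neurons as a loss of GABAergic ones. In mouse basal forebrain, a Vgat-IRES-Cre cross can label most cholinergic cells, whereas virus given to adults labels very few. ChAT-Cre crosses, by contrast, usually match virus for specificity. The Vgat evidence is confined to one mouse reporter in two areas, and labs get differing results, so treat your rat cross as unverified until stained.

Make adult injection of Cre-dependent AAV the first thing you try, since it reports only Cre present after surgery. A cross permanently records activity from any age.

Before committing the aging cohort, inject a few rats at each age with matched doses, including Cre-negative littermates to reveal leak. Wait four weeks, then stain 40 µm sections overnight with goat anti-ChAT (AB144, 1:2,000). If rats behave like mice, few labeled cells will stain. Confirm the identity of the rest by Vgat in situ hybridization.

Then run the census within matched, well-transduced areas, leaving ChAT-positive cells out of the GABAergic count.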